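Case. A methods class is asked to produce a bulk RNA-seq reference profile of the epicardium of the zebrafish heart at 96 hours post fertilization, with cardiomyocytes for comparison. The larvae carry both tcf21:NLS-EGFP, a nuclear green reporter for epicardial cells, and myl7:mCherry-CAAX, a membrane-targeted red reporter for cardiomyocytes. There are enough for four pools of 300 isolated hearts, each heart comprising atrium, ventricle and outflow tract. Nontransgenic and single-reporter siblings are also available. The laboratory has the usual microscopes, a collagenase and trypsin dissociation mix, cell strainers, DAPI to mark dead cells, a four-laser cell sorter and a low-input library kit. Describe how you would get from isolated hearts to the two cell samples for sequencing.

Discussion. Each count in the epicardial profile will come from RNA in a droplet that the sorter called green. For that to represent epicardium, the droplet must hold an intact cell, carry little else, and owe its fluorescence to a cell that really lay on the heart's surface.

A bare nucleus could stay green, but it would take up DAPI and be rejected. An attached cardiomyocyte would make an event both green and red, but would every such event be a doublet? Ventricular epicardium lies directly against muscle whose membrane carries the red label, so a real epicardial cell could read weakly red, perhaps from adhering scraps. Epicardium on the outflow tract has little myocardium beneath it and should more often be purely green. A green-only gate therefore risks selecting by position, losing ventricular cells and over-representing the tract. All four pools would agree, and general epicardial markers would look fine. I cannot tell the size of that bias in advance, so I need to look before discarding anything.

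I would first image a few intact hearts in single optical sections, noting by region which green surface cells show dim red. Keeping the four pools separate, I would then digest briefly in collagenase and trypsin, quench, strain and add DAPI, with the siblings setting background and compensation.

Unless imaging argues against it, the epicardial sample will be live green singlets including the weakly red ones. Cardiomyocytes will be bright red, green-negative singlets. Both go straight into lysis buffer for eight low-input libraries. Since some true doublets may get through, I would check that sarcomeric transcripts are strongly depleted in each epicardial library relative to its cardiomyocyte partner.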